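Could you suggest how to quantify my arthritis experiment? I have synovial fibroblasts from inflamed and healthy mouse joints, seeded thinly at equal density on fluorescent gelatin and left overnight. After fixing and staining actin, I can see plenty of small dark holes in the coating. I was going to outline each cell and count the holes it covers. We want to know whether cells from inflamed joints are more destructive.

Count the holes beyond your outlines too, and keep two tallies. Protease shed on vesicles can digest gelatin far from cells, and this may change much more than digestion underneath. Your plan would miss that change, while pooling would dilute it.

Divide covered holes by the number of degrading cells. Divide uncovered holes by cell-free area, and compare with a coverslip incubated without cells. Then film both populations on that same gelatin. If the one making more remote holes moves no faster, extra wandering is an unlikely cause, though secretion still needs direct evidence.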